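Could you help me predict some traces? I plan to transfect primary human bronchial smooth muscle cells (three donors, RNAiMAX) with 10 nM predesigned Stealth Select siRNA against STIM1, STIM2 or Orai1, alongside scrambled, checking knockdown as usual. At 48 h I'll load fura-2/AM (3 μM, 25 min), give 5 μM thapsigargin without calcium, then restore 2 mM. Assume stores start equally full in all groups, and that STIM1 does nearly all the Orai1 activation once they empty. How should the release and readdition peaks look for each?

I'll take the two peaks separately. Thapsigargin at 5 μM is far above the nanomolar levels that block SERCA, so the first peak reflects leak from equally full stores. Emptying takes roughly five to ten minutes, so I'd let that transient finish before restoring calcium.

Could a STIM2 siRNA also silence STIM1? The genes are related, but efficient cleavage needs a near-perfect match, which predesigned sequences are screened against. Weak seed effects at 10 nM are unlikely to rival on-target knockdown of roughly 70–90%. I also wonder about dye saturation, but likely peaks of roughly 300–800 nM, against a fura-2 Kd near 225 nM, would only compress the differences somewhat. Protein lingering at 48 hours should leave some entry without hiding the effect.

I expect similar release transients in all four groups, each decaying towards baseline. On readdition, scrambled cells should show a rapid, large rise that settles to a plateau, and STIM2 knockdown should look much the same. STIM1 and Orai1 knockdowns should both give slower, clearly smaller readdition peaks, as a rough estimate 20–50% of scrambled, depending on how much protein remains.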